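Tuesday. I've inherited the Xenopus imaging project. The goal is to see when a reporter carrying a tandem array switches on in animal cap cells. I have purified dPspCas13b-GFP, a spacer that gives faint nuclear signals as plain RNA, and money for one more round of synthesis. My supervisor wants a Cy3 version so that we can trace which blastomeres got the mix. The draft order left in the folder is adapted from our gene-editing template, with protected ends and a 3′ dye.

First I must move the dye to the spacer end. For PspCas13b the spacer comes first and the direct repeat last, so I'll rewrite the order as 5′-Cy3-spacer-repeat-3′-OH and spell out that the repeat stays untouched. With RfxCas13d I would be modifying the 3′ end instead.

The draft would hang Cy3 on the very part that the protein needs to recognize. I could get beautifully traced blastomeres with no RNA signal, then wrongly conclude that the reporter was silent. A dye on the spacer should actually sharpen the spots.

Do I need the protective nucleotides too? I can keep three 2′-O-methyl phosphorothioates at the 5′ end, though Cy3 alone helps. I'll delete the 3′ ones. They aren't proven harmful, but zebrafish imaging doesn't need them through gastrulation.

I'm borrowing from limited experience in fish, so frogs need their own pilot. I'll start near 1.5 guides per protein, titrate the dose, and include plain and non-targeting guides. I'll judge success by nuclear GFP puncta backed by single-molecule FISH.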